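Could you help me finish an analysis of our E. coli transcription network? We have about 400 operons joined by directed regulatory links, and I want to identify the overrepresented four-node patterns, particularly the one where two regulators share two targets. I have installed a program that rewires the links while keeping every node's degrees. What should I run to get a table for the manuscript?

Most people would request 10,000 random networks once and copy out the smallest p-values. However, successive rewired networks can be so alike that an identical job with a new seed turns overwhelming significance into a marginal result. Plan around that possibility.

1. Find out what the program tests. It may use concentration, a pattern's count over the count of all connected four-node subgraphs. Rewiring alters both numbers, so concentration and count can point in opposite directions. Commit to one, obtain both if you can, and describe high concentration as "a larger share of subgraphs."

2. Above all, repeat the job with four or more seeds and export the counts for each network. Overlay the histograms and check that means, standard deviations and conclusions match. Work out each run's effective sample size, N/(1 + 2Σρ), from its N networks and its autocorrelations ρ at successive lags.

3. Where runs differ, raise the number of switches both before sampling and between samples. You could instead pair edge stubs randomly, throwing out each invalid network entirely, but that is usually impractically slow. If the differences remain, write that significance is unresolved.

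4. Tally the b networks that equal or beat your observation and use p = (b + 1)/(N + 1). Without assumptions about distribution shape, even z = 5 guarantees only p ≤ 1/26, about 0.04.

5. Divide your threshold by the number of patterns tested. For all 199, Bonferroni gives about 0.00025, which takes an effective sample size above roughly 4,000 to resolve. Check whether your hits rise and fall together across random networks, as they may amount to a single finding.

6. Tabulate the statistic, sampler settings, fold enrichment, empirical p-value and its range over runs.

The evidence for these failures comes from one program and a limited set of networks, so yours may behave well. Matching runs would support that, without proving the sampling uniform.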